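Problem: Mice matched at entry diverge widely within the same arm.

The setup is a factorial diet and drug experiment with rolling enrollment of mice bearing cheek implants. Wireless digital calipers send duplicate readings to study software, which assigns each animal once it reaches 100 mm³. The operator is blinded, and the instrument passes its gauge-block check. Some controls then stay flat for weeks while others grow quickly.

Each reading arises from jaws closing around skin, muscle and any tumor within. Normal tissue can supply nearly the whole 100 mm³, so the software may be matching very different burdens. Calibration, duplicates and blinding leave that tissue in place. Check by measuring unimplanted cheeks blind, as the size of this effect is not widely established.

Trigger assignment from CT volume instead, calculated automatically as the implanted side's excess over the healthy side. Otherwise, disable the size trigger, randomize on a set day after implantation, and replace fold-change with later absolute volume.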